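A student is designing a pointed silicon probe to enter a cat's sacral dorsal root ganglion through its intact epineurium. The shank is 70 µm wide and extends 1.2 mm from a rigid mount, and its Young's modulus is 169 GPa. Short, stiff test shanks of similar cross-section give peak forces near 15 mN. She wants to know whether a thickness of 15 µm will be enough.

**1. How does the measured peak arise?**

Compression builds until the sheath punctures and the force drops abruptly. Meanwhile, the tip can skate over the curved surface, or the ganglion can roll away. The shank must therefore carry that peak without dependable sideways support at its tip.

**2. Is 15 µm enough?**

No. Buckling load is π²EI/(KL)², with modulus E, free length L and I = wt³/12 for width w and thickness t. Assuming a pinned tip (K = 0.7) gives a reassuring 47 mN, but shanks with such threefold margins often buckle on ganglia. The appropriate fixed-free baseline (K = 2) gives under 6 mN.

**3. What should she build?**

With K = 2 and force F = 15 mN, t = [12F(KL)²/(π²Ew)]^(1/3) gives about 21 µm, double the pinned minimum. She should update F for that thickness, recalculate, and then add margin for scatter and fabrication tolerance. Evidence is sparse and the exact limit is untested, so she should check repeated insertions into fresh ganglia with force recordings and video.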